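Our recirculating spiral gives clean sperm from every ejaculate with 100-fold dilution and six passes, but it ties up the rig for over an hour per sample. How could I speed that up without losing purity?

I'd cut the volume by washing first, since much of that dilution is there to tame the seminal plasma. Dilute five- to tenfold, spin at 400 g for 10 minutes, resuspend to 20 times the original volume and strain. Runs should take about a fifth as long, and you can spin the next sample meanwhile.

Compare purity and sperm recovery with your current method on a few split ejaculates, including a thick one. Check after each pass, as you may only need three or four. Very concentrated samples may still need fiftyfold dilution, because crowding spoils focusing.

To avoid centrifuging, try fiftyfold dilution and four passes, roughly halving the time. Don't cut further for samples that drip threads over 2 cm. Their first pass or two may remove few leukocytes, probably because gel-like material must clear first.

You can also run two or three spirals in parallel, provided the extra dead volume doesn't cost a needed pass. Keep each at its present flow rate, since pumping faster shifts the bands.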